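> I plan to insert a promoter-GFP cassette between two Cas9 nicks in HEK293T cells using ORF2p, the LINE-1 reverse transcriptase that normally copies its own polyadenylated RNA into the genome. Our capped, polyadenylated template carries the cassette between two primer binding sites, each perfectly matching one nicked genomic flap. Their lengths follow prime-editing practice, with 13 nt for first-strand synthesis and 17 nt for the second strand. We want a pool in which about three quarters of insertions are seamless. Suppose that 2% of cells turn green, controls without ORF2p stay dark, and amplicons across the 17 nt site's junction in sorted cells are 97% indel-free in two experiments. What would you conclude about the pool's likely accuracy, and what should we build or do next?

Your two junctions are made by different events, so it helps to follow the RNA through both. ORF2p first binds the template, and I know from LINE-1 biology that it favours the poly(A) tail and can extend primers with very little complementarity. Your design needs it to start internally, where the flap pairs with the 13 nt site. Prime editing offers limited reassurance, because its template is tethered to Cas9 and its polymerase has no such attachment to a tail.

If ORF2p instead starts in the tail, it copies adenosines, any intervening sequence and the binding site itself before reaching the cassette. That extra DNA is covalently joined to the genome from the outset, and nothing obliges repair to remove it.

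Synthesis then crosses the cassette and copies the 17 nt site. The second flap can now anneal to complementary DNA, setting the register, while any overshoot is a free end that can be trimmed. This junction could therefore be clean however the first strand began.

Would your readouts catch a bad start? Sorting removes truncations that lose the promoter or GFP, but an A tract outside the cassette leaves cells green. The dark controls argue against expression without ORF2p, yet tail priming also requires ORF2p. Replication makes a sequencing fluke unlikely, but both experiments examined the same end, and only at alleles that amplified.

So 97% is roughly a ceiling for those alleles. To reach your target, about 77% of the ones with a clean second junction must also be seamless everywhere else. I think the pool more likely than not falls short, mainly through extra sequence at the 13 nt junction, although that is a mechanistic prediction and I cannot put a percentage on it.

Build nothing new yet. Take DNA from the sorted cells and long-read sequence the whole insertion from both genomic flanks, without narrow size selection, scoring the fraction of insertion-bearing molecules that are correct throughout. If tail-derived sequence explains a shortfall, redesign the template's 3′ end and leave the 17 nt site alone.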